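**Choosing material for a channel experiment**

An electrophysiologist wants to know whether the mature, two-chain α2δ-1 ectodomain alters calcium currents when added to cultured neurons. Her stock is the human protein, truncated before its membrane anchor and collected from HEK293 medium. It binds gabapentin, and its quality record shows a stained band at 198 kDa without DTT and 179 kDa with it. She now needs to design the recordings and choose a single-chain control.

Her stock may itself be single-chain. Such constructs can run about 20 kDa lower after reduction while remaining mostly uncleaved, and they still bind gabapentin. Neither the shift's direction nor its size establishes maturity.

Before recording, she should blot reduced and unreduced samples with a δ-specific antibody and compare their intact masses by MALDI-TOF. Cleaved protein loses δ, about 11 kDa plus glycans. If the reduced main species keeps both its δ signal and its mass, the stock is mostly uncleaved, and recordings with it may not reflect how the mature subunit regulates channels.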